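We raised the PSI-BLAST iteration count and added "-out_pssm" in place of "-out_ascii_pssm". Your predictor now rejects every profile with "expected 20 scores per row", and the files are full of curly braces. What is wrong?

The changed flag is the problem. The -out_pssm option writes a checkpoint in ASN.1 format, which is where the curly braces come from, while the predictor expects the plain table written by -out_ascii_pssm. The higher iteration count does not affect the format.

Restore the original flag, or request both files if you also want a checkpoint, substituting your own database and iteration count:

`psiblast -query protein.fasta -db your_db -num_iterations 3 -inclusion_ethresh 0.001 -out_ascii_pssm protein.pssm -out_pssm protein.asn -out protein.log`

Try one protein before relaunching the batch. A correct file has a header of amino acid letters, then one row per residue containing the position, the residue, 20 integer scores, 20 percentages and two final statistics.

A few things are worth knowing before you rerun:

- You may be able to avoid repeating every round. Load an existing checkpoint with -in_pssm in place of -query, and search the same database for one iteration with -save_pssm_after_last_round and -out_ascii_pssm. This rebuilds the profile from that search, so its scores can differ from the saved ones. For a small batch, starting again is simpler.
- Renaming the files or stripping out the braces will not work, because the checkpoint stores its data in a different layout and residue order.
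- Move the rejected files elsewhere first, in case your pipeline skips proteins that already have an output file.
- A sequence with no hits may produce no PSSM, so check that each file exists and has as many score rows as the query has residues.

I would also stay with three iterations unless you have evidence that more help. Extra rounds can draw in unrelated sequences, and predictors generally work best on profiles made the same way as their training data. If you want the higher count, compare both settings on a few dozen proteins of known structure first.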